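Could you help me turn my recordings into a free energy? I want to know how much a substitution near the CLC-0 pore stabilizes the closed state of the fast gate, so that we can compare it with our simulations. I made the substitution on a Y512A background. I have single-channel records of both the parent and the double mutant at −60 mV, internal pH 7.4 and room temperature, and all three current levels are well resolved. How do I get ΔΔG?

First make sure your open probabilities describe the fast gate alone. Y512A still enters slow-gate closures about once a second in your conditions, some too short, at under 200 ms, to pick out by eye. They depress Po, so a substitution that only changed inactivation could give you a convincing but false ΔΔG.

1. View each record filtered at 5 Hz to see these closures, then idealize a 100 Hz copy.
2. For each construct, plot the zero-current survival curve semilogarithmically and fit its early straight part for τ₀.
3. Discard entirely all zero-current events beyond 5τ₀, probably about 50 ms for the parent.
4. From the remaining times with zero, one and two pores open, compute Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂).
5. Verify that occupancies follow (1−Po)², 2Po(1−Po) and Po². Otherwise, fit a scheme containing inactivated states.
6. Calculate the opening energy ΔG = −RT ln[Po/(1−Po)], and subtract the parent's value from the double mutant's.

See whether ΔΔG holds steady for cutoffs between 4τ₀ and 10τ₀. If it drifts appreciably, remake the substitution on C212S, which inactivates far less.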